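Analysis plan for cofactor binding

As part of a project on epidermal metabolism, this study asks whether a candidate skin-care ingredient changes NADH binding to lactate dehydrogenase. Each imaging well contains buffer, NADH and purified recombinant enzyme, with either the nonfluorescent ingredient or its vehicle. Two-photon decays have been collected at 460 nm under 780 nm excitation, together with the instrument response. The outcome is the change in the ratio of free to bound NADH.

We will use the conventional assignment of decay components. It becomes unsafe in keratin-rich samples, where keratin's roughly 1.5 ns emission can be mistaken for bound NADH, particularly at 780 nm and above. These wells hold defined reagents and no keratin, so neither shorter excitation nor keratin controls are required.

Each decay will be fitted with a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. After inspecting residuals, we will take the fast term as free NADH and the slow term as bound, and compare a₁/a₂ between ingredient and vehicle wells.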